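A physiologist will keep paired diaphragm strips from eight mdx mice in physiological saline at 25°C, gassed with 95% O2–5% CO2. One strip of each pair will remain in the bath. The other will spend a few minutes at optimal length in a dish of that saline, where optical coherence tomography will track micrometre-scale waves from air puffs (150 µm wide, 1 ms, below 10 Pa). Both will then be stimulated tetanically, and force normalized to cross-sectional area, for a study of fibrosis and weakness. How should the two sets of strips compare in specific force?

Since mdx muscle is unusually vulnerable to mechanical injury, it is fair to ask whether the puffs could weaken your imaged strips. They deliver less than 10 Pa, whereas even dystrophic diaphragm generates roughly 100 kPa in a tetanus, about ten thousand times more. Against a passive stiffness of several kilopascals or more, that means strains of roughly a few tenths of a percent at most, in relaxed fibres. Damaging stretches are typically nearer 10% and applied during activation. The low-power near-infrared imaging beam should likewise cause negligible heating in wet tissue.

The time out of the gassed bath is the other plausible concern. Mouse diaphragm is only a fraction of a millimetre thick, its resting oxygen demand at 25 °C is low, and the saline starts out oxygenated. Some carbon dioxide will escape and nudge the pH upward, but over a few minutes that is small and reversible. A lasting deficit would take much longer exposure, drying or an accidental overstretch during transfer, none of which your procedure requires.

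You should expect essentially the same specific force in both sets, with paired differences reflecting ordinary variation in dissection and local fibrosis. Give both the same equilibration in the bath and confirm optimal length before stimulating. Both sets will probably be weak compared with healthy diaphragm because of the dystrophy, but the elastography should add no detectable loss.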